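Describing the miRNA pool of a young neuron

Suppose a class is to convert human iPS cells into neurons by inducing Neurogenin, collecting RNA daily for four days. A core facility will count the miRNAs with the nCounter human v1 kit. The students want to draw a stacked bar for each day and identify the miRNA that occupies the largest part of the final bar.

Reserve RNA from each day and run qPCR for the miRNAs that neurons should contain, whatever their counts. In one iPS line undergoing this induction, the kit is known to miss miR-124, for reasons that remain unexplained. Estimates from qPCR put it near four-fifths of the neuronal profile, so omitting it would make every other segment about five times too tall. Confirming the highest counts would never expose the omission.

Treat a miRNA found only by qPCR as present. A workable way to place it in the bar uses at least two anchors, which are miRNAs well above background on both platforms, such as miR-302a and miR-96. Normalize to the panel's positive controls, then calculate for each sample and anchor:

Estimated counts = anchor counts × 2^(anchor Cq − target Cq).

Average the answers, report their range, and rebuild the totals. The formula assumes near-doubling per cycle and comparable responses among assays and anchor probes. Since the class wants a winner, calibrate target and anchors against synthetic RNA curves, and mark the added segment as a qPCR-derived estimate.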